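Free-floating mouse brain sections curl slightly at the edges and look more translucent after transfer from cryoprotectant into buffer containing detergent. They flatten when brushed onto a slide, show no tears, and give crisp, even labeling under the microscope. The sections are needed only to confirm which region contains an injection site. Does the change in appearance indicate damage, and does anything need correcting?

No, this is normal, and nothing needs correcting. Sections swell or relax slightly as cryoprotectant washes out, and detergent removes some lipid, so mild curling and extra translucency are expected. Real damage would show up as tearing, fraying, mushy tissue or patchy labeling, and you have none of those.

Carry on with the same protocol and match the injection site to an atlas using nearby landmarks, such as the ventricles and white matter tracts. A low magnification image of the whole section makes that easier. If the curled edges ever slow down mounting, float the sections onto the slide from detergent-free buffer.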